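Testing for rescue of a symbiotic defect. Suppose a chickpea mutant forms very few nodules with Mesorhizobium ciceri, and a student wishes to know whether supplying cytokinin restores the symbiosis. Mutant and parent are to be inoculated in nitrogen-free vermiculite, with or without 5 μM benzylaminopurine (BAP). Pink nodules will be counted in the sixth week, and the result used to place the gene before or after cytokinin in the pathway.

A quick count could announce rescue, and misplace the gene, when no infection has occurred. Chickpea given BAP builds pseudonodules without rhizobia, and these acquire pink centres and peripheral vascular strands as they mature. Both features rest on visual inspection alone, and whether a particular mutant shares the colour must be checked.

For each genotype, therefore, raise uninoculated BAP-treated plants beside inoculated and uninoculated solvent controls. Halve mature structures and record their colour. Set samples in 3% agarose, section at 100 μm and apply 0.05% toluidine blue at pH 4.4. Infected tissue contains enlarged, deep purple cells, whereas pseudonodule cells are smaller and lack internal staining. The dye is not specific to rhizobia and could miss scanty infection, so follow up doubtful cases by testing whether isolates from surface-sterilised structures nodulate fresh, sterile-grown chickpea.

Where colour proves misleading, try multiplying each treated, inoculated plant's total by the infected proportion of a random sample, an estimate whose accuracy is still unknown. Conclude that infection is restored only if BAP increases the mutant's infected nodules.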